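An immunologist would assume that preventing cells from shedding a receptor leaves more on their surface. With CD16a in antibody-treated mice, that holds for blood natural killer cells. Yet cells inside tumours can show less, probably because manufacture and internalisation change too, and a working drug appears useless.

A microbiologist can be similarly misled when counting bacteria inside macrophages bathed in antibiotic. Strains that readily get out alive are killed outside, and pass for poor survivors. Both researchers are attributing a level to one process when several set it.

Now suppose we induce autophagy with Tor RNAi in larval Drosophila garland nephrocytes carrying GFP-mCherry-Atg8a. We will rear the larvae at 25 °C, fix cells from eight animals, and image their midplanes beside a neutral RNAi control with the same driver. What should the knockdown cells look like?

It is tempting to predict more bright spots, but that considers only their formation. Like the receptor and the bacteria, the reporter also leaves the pool we observe, here by digestion. Analogy cannot tell us which process wins. As it happens, these cells can grow dimmer, probably because digestion is very fast, and successful induction could be dismissed as failure.

So expect less GFP, without large puncta or trustworthy mCherry. Outline whole cells, subtract background and divide each animal's mean GFP by the control mean. A value under one suggests increased autophagy. Not every lab finds this, so check it by adding Atg5 RNAi, which should push the value above one.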